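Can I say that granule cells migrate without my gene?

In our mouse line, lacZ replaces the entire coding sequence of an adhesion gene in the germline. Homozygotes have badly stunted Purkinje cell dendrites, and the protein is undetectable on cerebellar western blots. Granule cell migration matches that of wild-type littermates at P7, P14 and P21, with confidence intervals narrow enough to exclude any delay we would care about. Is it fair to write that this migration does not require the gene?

Best answer: Yes, for the ages and the measure you examined.

A lacZ mutant with one damaged cell type and one healthy cell type does deserve a look at how the allele was built. Many such lines are gene traps, in which a cassette sits in an intron and the coding exons remain. Some transcripts can splice around the cassette and supply enough protein for a less demanding cell type, even while another fails badly. A shared requirement then looks selective, and you need a verified germline deletion to settle the matter.

Your cassette, however, replaces the whole coding sequence. No splicing event can restore the protein, and your blot agrees. You already have the animal that tests necessity, so there is no reason to make another allele.

Go ahead and report that the gene is required for Purkinje dendrite growth and dispensable for granule cell migration as measured from P7 to P21. Give the differences with their confidence intervals, count each mouse as one replicate, and state the allele structure and genetic background in the methods.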